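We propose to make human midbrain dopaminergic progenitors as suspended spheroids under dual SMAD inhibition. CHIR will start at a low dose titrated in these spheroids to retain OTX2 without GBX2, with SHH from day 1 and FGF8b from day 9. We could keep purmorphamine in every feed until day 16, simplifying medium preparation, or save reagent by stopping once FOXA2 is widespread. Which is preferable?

Drift towards hindbrain is the obvious concern, but your CHIR titration addresses it. My concern is that the second option treats a milestone as completion. Where development has several stages, success at one can conceal failure at the next. Similarly, bacteria can clear milk agar with one enzyme while lacking another that they need to grow on its protein. FOXA2 could be your cleared agar, leading you to overcount progenitors with full midbrain identity.

I favour the first option. In adherent cultures, sustained purmorphamine can raise the EN1-positive fraction considerably, although FOXA2, LMX1A and OTX2 counts register no benefit. The cause is unknown, and spheroids may differ. Start with 2 µM on days 1 to 16, include an early-withdrawal arm in three differentiations, and decide by the EN1/LMX1A double-positive fraction in sections, provided that FOXA2 and OTX2 persist.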